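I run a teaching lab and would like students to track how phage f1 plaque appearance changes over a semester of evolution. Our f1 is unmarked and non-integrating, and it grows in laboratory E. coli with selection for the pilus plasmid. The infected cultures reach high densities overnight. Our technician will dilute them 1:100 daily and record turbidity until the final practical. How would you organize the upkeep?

Include roughly 1% uninfected starting bacteria in every transfer, controls too. Otherwise f1, like its relative M13, may disappear from most cultures despite plasmid selection and vigorous growth.

Have your technician raise the bacteria overnight from frozen stock and dilute them 1:100. Assuming comparable overnight densities, pipette 2 µl alongside 2 µl of old culture into 196 µl of medium. This fraction is borrowed from M13, so pilot several, including none.

Spot every culture's filtrate on a susceptible lawn every five passages, since turbidity cannot show whether any phage remains.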